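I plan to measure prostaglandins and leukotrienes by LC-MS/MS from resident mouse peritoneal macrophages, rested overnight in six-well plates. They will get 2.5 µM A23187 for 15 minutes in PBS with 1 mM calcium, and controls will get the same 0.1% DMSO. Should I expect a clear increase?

**Best answer:** Solvent effects are the usual worry, but your controls match the DMSO.

More interesting is your reliance on one customary dose, since an input suited to responsive cells can leave others silent. In neuronal labelling, a dilution of activating vector that suits the hippocampus can leave Purkinje cells dark, probably because they switch on less readily.

That problem requires a less responsive target. Polarised mouse bone marrow-derived macrophages can be one, yielding much less with brief ionophore than with 1% *Staphylococcus aureus*-conditioned medium for 3 hours. Reports vary, so anyone using those cells should check.

Yours are peritoneal macrophages, in which ionophore is an established, effective trigger. Expect a clear rise over vehicle. Keep your 2.5 µM for 15 minutes, quench in ice-cold methanol and extract as usual.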